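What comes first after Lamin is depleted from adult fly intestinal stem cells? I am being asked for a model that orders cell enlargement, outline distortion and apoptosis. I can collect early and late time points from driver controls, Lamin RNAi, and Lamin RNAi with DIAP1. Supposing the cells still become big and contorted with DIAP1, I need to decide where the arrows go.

Most people would start by placing whatever survives DIAP1 upstream of apoptosis, or on a separate branch. I cannot do that from these three genotypes. DIAP1 alone yields larger intestinal stem cells, and larger cells have more contorted outlines with or without it, so both arrows could rest on the inhibitor. The enlargement is documented for one line and driver, and I should not presume mine is exempt.

At each time point I therefore need my DIAP1 line under the same driver without RNAi, age-matched and induced and imaged with the rest. Its share of large cells, set against driver controls, will reveal any shift. Only if Lamin RNAi plus DIAP1 exceeds it do I have support for enlargement persisting. If they are equally enlarged, I cannot place enlargement on either side of apoptosis from this test.

For whole-cell distortion, I can try comparing cells of similar area, while keeping the complete dataset in view in case selection removes a real effect. I will add the fourth genotype and draw only the arrows that hold up against it.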